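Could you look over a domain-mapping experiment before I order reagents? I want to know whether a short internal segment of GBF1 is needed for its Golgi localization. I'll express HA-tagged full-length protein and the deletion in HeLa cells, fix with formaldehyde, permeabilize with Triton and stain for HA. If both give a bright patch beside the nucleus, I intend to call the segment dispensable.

That patch won't settle it. Under these conditions, truncated GBF1 can look normal despite losing roughly four-fifths of its Golgi share, while fixation sometimes erases other truncations' real targeting.

Image fluorescent fusions live, at matched, near-endogenous levels, with an independent Golgi marker. Subtract background, divide summed Golgi fluorescence by summed cell fluorescence, and compare the deletion with full-length protein and free tag. Labs get differing results from fixation, so verify any stained images against these values. Call the segment dispensable for targeting only if the live share holds up.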